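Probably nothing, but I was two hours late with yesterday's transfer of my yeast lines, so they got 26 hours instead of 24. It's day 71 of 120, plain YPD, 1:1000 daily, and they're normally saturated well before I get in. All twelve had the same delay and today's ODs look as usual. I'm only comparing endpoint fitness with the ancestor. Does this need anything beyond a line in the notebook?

No, a line in the notebook is enough. The 1:1000 dilution sets the number of generations at about ten per cycle, so your lines simply spent two more hours at saturation, once in 120 transfers, and all twelve shared it. That won't meaningfully affect endpoint fitness. Record "day 71, all lines transferred at 26 h, next ODs normal" and carry on at your usual time.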